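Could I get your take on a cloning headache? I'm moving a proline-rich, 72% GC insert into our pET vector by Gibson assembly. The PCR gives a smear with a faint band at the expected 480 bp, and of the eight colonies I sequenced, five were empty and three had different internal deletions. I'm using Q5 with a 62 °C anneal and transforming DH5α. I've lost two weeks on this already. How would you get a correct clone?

I'd order the insert as a sequence-verified, codon-optimized clone in your pET vector. Varying the proline codons reduces the GC content and repeats that probably cause your smear and deletions.

To try in parallel:

- Add Q5 GC enhancer, use about 1 ng template and 25 cycles, and run a 66 to 72 °C annealing gradient, since 62 °C is probably too low. Gel purify the 480 bp band.
- Empty clones suggest uncut or reclosed vector. Double digest, gel purify and run a vector-only control.
- Put Gibson overlaps in unique sequence outside the GC-rich repeats, or use restriction ligation.
- If a clean insert still gives deletions, use NEB Stable at 30 °C.

Screen by digest before sequencing, because colony PCR will struggle with this insert too.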